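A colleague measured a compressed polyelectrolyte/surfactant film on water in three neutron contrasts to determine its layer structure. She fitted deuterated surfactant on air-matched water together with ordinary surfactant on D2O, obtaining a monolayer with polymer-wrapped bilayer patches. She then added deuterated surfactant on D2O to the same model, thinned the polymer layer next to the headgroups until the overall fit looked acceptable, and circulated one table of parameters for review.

Coverage beneath a monolayer can vary with isotopic composition while the monolayer stays the same. Patches occupying some 40% of the surface in two contrasts may be undetectable in the third. Her thinner polymer layer could be compensating for patches imposed on that last curve.

She should restore it and simulate each contrast from zero coverage to above her estimate. For deuterated surfactant on D2O, she should first drop both the nearly invisible bilayer and the strongly visible polymer below it.

The refit should share chains, headgroups, bound polymer and extended-layer thicknesses, with chains and headgroups equal in moles. The extended-layer volume fractions should float by contrast and be free to reach zero. Unless this clearly improves the fit, they can stay tied. The low-Q surfactant excess on air-matched water checks that composition only.

Any zero belongs in her table as "no extended structures resolved". How widely this behaviour occurs is unknown, and replicate films with ellipsometry on each composition would help exclude variability or misplaced polymer.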